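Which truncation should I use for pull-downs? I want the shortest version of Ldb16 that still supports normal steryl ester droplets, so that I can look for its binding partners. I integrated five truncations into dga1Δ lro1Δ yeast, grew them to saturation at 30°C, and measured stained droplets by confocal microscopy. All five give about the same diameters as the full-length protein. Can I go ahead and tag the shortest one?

Yeast that store only steryl esters make few, small droplets at 30°C, and even losing the seipin complex changes them only slightly. Your shortest construct could therefore be nonfunctional and still pass. Before choosing, **repeat the comparison after 24 hours at 37°C**. The cells then hold more steryl ester and more droplets, and a faulty complex produces an obvious mixture of tiny and supersized ones.

1. Start overnight cultures of each truncation, the full-length strain and ldb16Δ, all in your background, with at least three biological replicates.
2. Inoculate inositol-free synthetic medium plus 2% glucose at OD600 0.1. Shake at 200 rpm for 24 hours at 37°C, with duplicates at 30°C. Make sure every strain reaches stationary phase alive.
3. Add BODIPY 493/503 to 1 µg/mL and acquire confocal stacks through entire cells, at super-resolution if possible.
4. Threshold maximum projections and split touching droplets by watershed. Retain objects of circularity 0.8–1.0, using the fitted ellipse's major axis as diameter. Look through the rejects for clusters.
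5. Collect about 1,500 diameters per strain and counts from at least 100 cells, zeros included.
6. Bin diameters at 0.05 µm and compare Gaussian and log-normal fits by Akaike's information criterion, where lower is better. Expect a roughly Gaussian shape for full-length Ldb16 and its loss in the null. Means can conceal this.

Choose the shortest construct that matches full length, provided the full-length strain gains droplets on warming and the null is clearly abnormal.

Warming also changes phospholipids and diacylglycerol, and might destabilize a truncation. For a check without heat, put your candidate in a strain lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Grow it in raffinose and add 2% galactose. Most control cells should have droplets within an hour, whereas seipin-defective cells lag and look abnormal at 24 hours.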